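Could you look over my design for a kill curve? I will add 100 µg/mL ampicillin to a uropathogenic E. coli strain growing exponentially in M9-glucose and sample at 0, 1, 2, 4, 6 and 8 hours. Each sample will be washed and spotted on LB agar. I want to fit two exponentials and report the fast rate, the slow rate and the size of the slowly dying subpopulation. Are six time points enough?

Build the curve from most probable number (MPN) counts in drug-free M9-glucose before you spend effort on extra time points. With your drug and medium, LB agar undercounts survivors about 50-fold in one uropathogenic strain, and yours may do the same. Liquid counts in that strain match the regrowth seen by imaging.

An undercount confined to treated samples would lower the tail relative to time zero, shrinking your fitted subpopulation and making the initial fall look steeper. You cannot simply multiply it away, because the loss need not be equal at every exposure time.

Here is how I would run it.

1. Wash each sample, including time zero, and restore its original volume with M9-glucose.
2. In 48-well plates, pass 50 µL through successive wells containing 450 µL of the same medium. Make three series per sample, each extending beyond the dilution where you expect growth to stop.
3. Spot the same washed suspension on LB. If the two counts disagree at time zero, sort that out before interpreting anything later.
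4. Keep the wells from drying, and initially allow about 28 doubling times plus several hours for lag.
5. Convert the pattern of cloudy wells to cells per mL using a three-tube MPN table and your dilution factors.
6. Fit N(t)/N(0) = (1 − f)exp(−at) + f exp(−bt) on a log scale, where f is the slowly dying fraction and a and b are the fast and slow rates.

Each point will be uncertain by roughly a factor of five, so add wells at late times if you need to resolve a shallow slope.

Plates are acceptable for later runs if they stay within about fivefold of MPN all along the curve. Add wells for borderline gaps. If MPN runs about tenfold or more higher only after treatment, confirm that in independent cultures and stay with liquid throughout. For this first fit, use MPN at all six times.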